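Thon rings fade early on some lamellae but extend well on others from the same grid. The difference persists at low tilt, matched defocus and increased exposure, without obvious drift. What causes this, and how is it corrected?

The likeliest cause is variation in lamella thickness. Thicker lamellae lose more electrons to inelastic and multiple scattering, and their signal spans a wider range of defocus, which damps the outer rings. At low tilt and usual doses of about 1 to 9 e⁻/Å² per image, extra exposure raises the CTF confidence score but barely extends the fit, so judge improvement by the fitted resolution.

To check, compare each lamella's zero-loss intensity with a vacuum image at identical settings. Thickness is approximately the mean free path, roughly 300 to 400 nm at 300 kV, multiplied by the natural log of vacuum intensity over sample intensity. Plot CTF fit resolution against local thickness, using images at zero tilt relative to the lamella. If it worsens with thickness, you probably have your explanation.

The correction is at the milling stage. Aim for 100 to 180 nm, polish at 10 to 50 pA, and use about 0.5° of overtilt to reduce taper. The gain varies, so check that the thinner lamellae really do fit further.

If equally thick lamellae still differ, look in XZ slices for surface ice or redeposited material. Contamination is likely if those finished first are worst, so polish them all in a final pass and transfer promptly. Also compare similar regions, because vacuoles give weaker rings than dense cytoplasm, while platinum in the field strengthens them.

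For existing data, restrict CTF fitting to the range with visible rings, combine neighbouring tilts to steady the defocus estimate, or use CTFFIND5, which models thickness. Keep the poorer lamellae for morphology and use the best for averaging.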